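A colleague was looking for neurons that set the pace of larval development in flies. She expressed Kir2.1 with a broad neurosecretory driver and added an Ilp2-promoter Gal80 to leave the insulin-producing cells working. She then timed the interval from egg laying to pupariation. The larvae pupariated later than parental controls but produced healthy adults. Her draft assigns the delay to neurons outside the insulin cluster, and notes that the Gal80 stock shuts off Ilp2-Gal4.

The conclusion needs evidence that the insulin cells were protected from this particular driver. Suppression depends on the amount of Gal80 relative to Gal4 in each cell. Neither the Ilp2 name nor suppression of Ilp2-Gal4 establishes that, and partly silenced insulin cells could slow development while still allowing healthy adults.

She should combine the broad driver and Gal80 with UAS-mCD8-GFP, then stain for GFP and Ilp2 across the relevant larval stages. The insulin cells should contain peptide without GFP, and the intended targets should retain GFP.

If reporter persists, she should consider promoters of co-expressed genes, such as Ilp3 and Ilp5, obtaining or building Gal80 lines as needed. Such a substitute can outperform the obvious line, as bursicon Gal80 lines do against MIP-Gal4 in the CCAP neurons that start ecdysis. That ranking rests on qualitative staining and predicts no winner here, so each candidate needs the same check, including which cells it misses or additionally spares.

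She can then repeat the timing with each Gal80, no Gal80 and parental controls, interpreting differences alongside the images.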